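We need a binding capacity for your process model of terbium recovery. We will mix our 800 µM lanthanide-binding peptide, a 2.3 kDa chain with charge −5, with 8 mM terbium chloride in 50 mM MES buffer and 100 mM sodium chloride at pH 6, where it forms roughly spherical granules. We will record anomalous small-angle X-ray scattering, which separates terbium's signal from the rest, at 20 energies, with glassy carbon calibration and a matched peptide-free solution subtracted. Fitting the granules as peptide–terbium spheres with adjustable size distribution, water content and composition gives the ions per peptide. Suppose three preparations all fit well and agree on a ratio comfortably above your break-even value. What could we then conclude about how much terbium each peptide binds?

The energy-dependent scattering tracks terbium in the granules, while the remainder tracks their excess electron density over the solution. Adding water dilutes both together, so their ratio should be better constrained than the adjustable water content might suggest, given a sensible peptide density. Subtraction is also unlikely to mislead you. Uptake leaves less dissolved terbium than in the blank, but free ions contribute an almost flat background, unlike spheres.

An inorganic precipitate could mimic high loading. At pH 6, however, hydroxide is only about 10 nM, making terbium hydroxide unlikely, and air supplies only tens of micromolar dissolved carbon, too little to matter against 800 µM peptide.

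The harder question is what the ratio counts. A peptide of charge −5 holding one trivalent ion still carries −2, so neutrality alone calls for about 1.7 ions per peptide. With ten offered per chain, extra terbium can bridge carboxylates on neighbouring peptides, and more can enter with chloride. Those ions contribute to the anomalous signal just as one in the binding site does, yet they may leave on washing or in a leaner feed. Meanwhile, peptide that stays dissolved is nearly invisible beside the granules. If the fit gave three ions per peptide but only half the peptide aggregated, collecting granules would recover just 1.5 per peptide supplied. Three preparations would share both effects and could agree beautifully.

You could therefore conclude, with reasonable confidence, that the granules have that average composition at tenfold terbium excess in this buffer. You could not conclude that each peptide binds that many ions, and there is a substantial risk that the working capacity falls below the fitted value. Before it goes into the process model, I would run one mass balance at the intended feed concentration, collecting and washing the granules as the process would and measuring their terbium by elemental analysis. Terbium recovered per total peptide supplied is the number to compare with break-even.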